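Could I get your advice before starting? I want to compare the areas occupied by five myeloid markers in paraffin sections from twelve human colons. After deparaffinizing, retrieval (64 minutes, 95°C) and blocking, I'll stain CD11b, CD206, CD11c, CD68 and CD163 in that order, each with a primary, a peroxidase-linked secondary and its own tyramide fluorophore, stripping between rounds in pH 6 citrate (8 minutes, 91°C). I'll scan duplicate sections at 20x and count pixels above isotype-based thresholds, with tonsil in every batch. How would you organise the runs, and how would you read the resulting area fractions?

Let's start with the heat, since later markers might lose epitopes. CD163 sees four strips, totalling 32 minutes at 91°C, after 64 minutes at 95°C. To distort the comparison, that milder addition would have to push many positive pixels below threshold. CD68 and CD163 generally tolerate retrieval well, and tyramide gives ample signal, so we'd expect little loss.

Could antibodies survive stripping and carry signal forward? Heated citrate normally deals with them while leaving the covalently bound dye. Because these markers overlap biologically, we'd confirm this once on tonsil by omitting the next primary, and compare single stains with the multiplex at the same time.

So we can keep the planned order. We'd stain all twelve colons together if possible, with duplicates in a second run, each run including tonsil and isotypes. We'd fix exposures and the threshold rule, use the single stains to check spectral separation, and outline comparable mucosa without lumen or folds.

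We'd then divide each marker's positive area by the analysed tissue area, average duplicates, and compare markers within each colon. The fractions can be read as the area each marker occupies under this assay. They aren't cell counts or protein amounts, and overlapping markers needn't sum to 100%.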